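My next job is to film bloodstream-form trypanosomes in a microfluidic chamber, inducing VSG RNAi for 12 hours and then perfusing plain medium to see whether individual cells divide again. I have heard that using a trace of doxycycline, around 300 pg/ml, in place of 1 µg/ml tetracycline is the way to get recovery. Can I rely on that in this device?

At the routine dose, lingering tetracycline might keep cells silenced, and I would misread them as irreversibly stalled. The trace dose does give full arrest and subsequent regrowth in one line washed conventionally. That falls short of showing it beats tetracycline, or that perfusion clears my chamber. Only a small minority recover even then, so I need many cells in view. I will titrate around 300 pg/ml on the device, comparing flushed and continuously induced chambers for three days, then film at the lowest fully arresting dose once VSG mRNA shows that flushing works.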